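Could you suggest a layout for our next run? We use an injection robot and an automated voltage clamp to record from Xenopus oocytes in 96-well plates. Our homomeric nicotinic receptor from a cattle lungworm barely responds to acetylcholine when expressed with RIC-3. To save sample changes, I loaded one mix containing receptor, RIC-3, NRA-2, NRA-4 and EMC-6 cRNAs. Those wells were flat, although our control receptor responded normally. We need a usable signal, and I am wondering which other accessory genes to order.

Retest the three you have first. Helpers that work separately can abolish current together, possibly by disturbing assembly or competing for translation, so your flat wells exclude none of them.

Program four groups of 12 to 15 oocytes: receptor plus RIC-3, and that baseline with NRA-2, NRA-4 or EMC-6. Separate even the two NRA proteins, despite their reputation as partners. Record all groups alongside your control through at least day three. Confirm the winner in another batch, since evidence for any ranking is thin. Accept a later combination only if it beats that best single addition.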